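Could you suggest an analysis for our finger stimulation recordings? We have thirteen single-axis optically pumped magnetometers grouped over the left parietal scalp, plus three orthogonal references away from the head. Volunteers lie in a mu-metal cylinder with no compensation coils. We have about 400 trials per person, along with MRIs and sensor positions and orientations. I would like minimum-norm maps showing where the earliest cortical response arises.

Include first-order homogeneous field correction (HFC) provisionally, and judge it by signal-to-noise ratio (SNR). It may cost half your sensor amplitude, because brain fields look partly uniform across a small patch. However, reference regression alone can leave enough interference to bury the response and displace its maximum.

1. Notch out mains, filter at 3–150 Hz, remove bad channels and regress out the references.
2. Stack the n remaining unit orientations into an n × 3 matrix N. Multiply both data and lead field by M = I − N pinv(N).
3. Epoch, estimate covariance and invert at rank n − 3.
4. Repeat without HFC on identical channels and trials.
5. At sensors and sources, calculate SNR = |peak mean − baseline mean| / baseline standard deviation, using a 3 ms peak window and a baseline from −200 to −100 ms.

Keep HFC if SNR improves across volunteers and the maximum lies near the central sulcus, where your array should have good sensitivity. The evidence comes from one system, and HFC can hurt when interference is weak, so let your own comparison decide.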